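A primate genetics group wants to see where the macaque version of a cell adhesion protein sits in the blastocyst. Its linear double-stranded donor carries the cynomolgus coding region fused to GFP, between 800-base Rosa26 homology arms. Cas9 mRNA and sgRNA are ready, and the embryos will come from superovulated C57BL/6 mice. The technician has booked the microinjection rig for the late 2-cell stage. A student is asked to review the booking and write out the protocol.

Keep the late 2-cell booking.

**1. When would this timing be a mistake, and does that apply here?**

It would be a poor default for cynomolgus embryos. On the limited evidence available, they knock in best as zygotes, much less well at two cells and worst at four. Here only the inserted coding region comes from a monkey. The repair is carried out by a mouse embryo, in which late 2-cell injection should give roughly twice the zygote rate. A long G2 phase and open chromatin are the likely reasons.

**2. How should the injections be done?**

Prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. For a further gain, include CasRx mRNA at 100 ng/µl and three or four guides against mouse Polq transcripts at 50 ng/µl each. This briefly weakens microhomology-mediated end joining, leaving more breaks available for homology-directed repair. Expect around a doubling, although some loci respond little. Do not substitute siRNA, which may leave Polq unchanged, or suppress Ku70 and Rad52 as well, which harms development. Inject both blastomeres 45–48 hours after hCG, and culture the embryos to blastocysts.

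**3. How should the student judge whether it worked?**

Divide every batch between Polq guides and control guides, and repeat for at least three rounds, comparing embryos only with their own batch. Measure Polq by quantitative RT-PCR to verify that it fell. For each group, divide the number of green blastocysts by the number of embryos injected, since counting only survivors would hide toxicity. Finally, sequence across both ends of the insert, because fluorescence alone does not prove correct integration. The genomic safety of the knockdown has had little scrutiny, so correct junctions should not be taken as proof that the rest of the genome is unaffected.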